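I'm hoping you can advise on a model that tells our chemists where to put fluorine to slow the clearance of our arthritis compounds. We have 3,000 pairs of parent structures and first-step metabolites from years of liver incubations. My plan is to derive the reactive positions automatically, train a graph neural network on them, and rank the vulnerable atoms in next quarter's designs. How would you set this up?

Parent and metabolite pairs are unbalanced, with no source listed for added atoms, so your training labels depend heavily on the mapper. RXNMapper can recycle a lactam oxygen as a new hydroxyl. Your network could then learn that stable lactams need protecting.

Generate labels from maximum common substructure (MCS) alignment. With RXNMapper, expect exact agreement to be lower by something like twenty points and partly correct labels to be about three times as common, probably through this recycling. LocalMapper is a reasonable alternative, being level with MCS.

After standardising charges and tautomers, separate additions, eliminations and complex changes. Use chemical rules to select the initiating atom, such as the departing carbon in a dealkylation, and include its symmetry equivalents. Have a chemist review the complex group.

Before training, annotate about 140 random pairs manually, since the mapper ranking may not transfer to your compounds. Report exact, partial and neighbour-only agreement individually, and trace extra labels back to their mappings. Evaluate the network on manually verified labels, because automatic test labels would share the training errors.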